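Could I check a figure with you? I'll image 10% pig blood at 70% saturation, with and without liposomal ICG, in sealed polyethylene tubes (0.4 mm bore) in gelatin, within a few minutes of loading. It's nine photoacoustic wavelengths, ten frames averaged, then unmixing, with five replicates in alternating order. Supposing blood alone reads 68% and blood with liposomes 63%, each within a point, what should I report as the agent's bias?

The difference between the arms belongs to the agent only if their true saturations match, so the tubing deserves attention first. Polyethylene dissolves and transmits oxygen even when its ends are sealed, and dilute blood in a 0.4 mm bore has little oxygen capacity. With air-equilibrated tubing and gelatin, an upward drift of several points over minutes is physically possible. To create the observed gap, however, exchange would have to differ between arms by five points. Both have the same tubing, haemoglobin content and loading window, and alternation balances trends across the session. Blood alone reading near its nominal value, with replicates within a point, also argues against large or erratic drift.

The liposome suspension brings buffer and dissolved oxygen as well as dye. A small aerated addition would raise saturation slightly, which is the wrong direction to explain the result. Illuminated ICG can consume oxygen photochemically, but a five-point fall would require removing roughly 50 micromolar oxygen. That is implausible from around ninety brief pulses on a poor photosensitiser. Overlap between the dye and haemoglobin spectra, together with wavelength-dependent attenuation, is the likelier cause, and is precisely the error being measured.

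The figure to report is a bias of −5 percentage points of saturation relative to blood alone, with an uncertainty of roughly 1 to 2 points, at this agent concentration and with this unmixing method. The total error against the nominal 70% is −7 points, but −2 of that is present without the agent.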